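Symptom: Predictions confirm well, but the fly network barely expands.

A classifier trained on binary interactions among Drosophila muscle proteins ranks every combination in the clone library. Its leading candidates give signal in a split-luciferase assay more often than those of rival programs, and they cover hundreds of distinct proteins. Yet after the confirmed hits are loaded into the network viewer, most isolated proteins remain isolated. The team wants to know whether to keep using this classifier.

A confirmed hit that leaves a protein isolated is probably a loop joining it to itself. Broad coverage offers no reassurance, since 300 self-pairs cover 300 proteins.

Likely cause: Self-association is much more frequent per tested pair than binding between different proteins. A classifier that favors it earns true luciferase positives without connecting anything.

Check: For every program, tally rows with identical protein identifiers among top candidates, held-out hits and confirmations. If all the lists have few, masking will change their precision little, and you should check the network import.

Fix: Blank the diagonal of each score matrix, exclude training pairs, and delete self-interactions from the held-out set. Refill the lists to equal length and compare precision and precision-recall area again. Assay the new leaders beside positive and random reference pairs, reporting positives/(positives + negatives) by pair type and failed wells separately. Benchmark self-association on its own against random and degree-ranked self-pairs.

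Keep the classifier for network expansion if it still leads. How far it will drop cannot be known without this rerun.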